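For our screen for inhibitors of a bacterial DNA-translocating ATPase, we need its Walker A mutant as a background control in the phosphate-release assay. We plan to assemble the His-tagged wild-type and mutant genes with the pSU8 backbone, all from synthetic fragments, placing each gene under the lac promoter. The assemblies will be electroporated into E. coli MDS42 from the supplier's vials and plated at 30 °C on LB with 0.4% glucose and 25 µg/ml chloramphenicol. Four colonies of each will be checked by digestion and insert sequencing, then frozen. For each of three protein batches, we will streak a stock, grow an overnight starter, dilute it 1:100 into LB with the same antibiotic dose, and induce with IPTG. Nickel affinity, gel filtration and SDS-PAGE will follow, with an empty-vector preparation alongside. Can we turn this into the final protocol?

Our synthetic DNA will be unmethylated, which could cost us transformants in a K-12 host with active EcoKI. MDS42 lacks that restriction system, so direct electroporation should work. It also lacks insertion sequences, removing a common way for burdensome genes to be inactivated.

Could the plasmid's operators outnumber the available Lac repressor and let a harmful ATPase leak? That would worry us at hundreds of copies, but pSU8 has a modest-copy p15A origin, and glucose at 30 °C keeps expression low while we recover the clones. Some leak is likely in the overnight LB starter. However, nothing so far suggests that either protein is strongly toxic, and every batch restarts from a sequenced stock, leaving variants little time to take over. A serious loss of expression would show on our gels. Carrying glucose into the production culture would only weaken induction.

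Selection should hold too. Chloramphenicol at 25 µg/ml is an ordinary dose for this backbone, and although resistant cells gradually inactivate it, the 1:100 dilution supplies fresh drug. The lac promoter may give a moderate yield, but that would be obvious in the first batch and would not mislead us.

The remaining risk is a host ATPase copurifying and contributing phosphate. Gel filtration should remove much of what survives the nickel column and reveal gross aggregation of the mutant. The empty-vector preparation already reports general host background, so a mutant signal above it would alert us to residual activity or an associated contaminant. We can be reasonably confident that the important failures would be visible with these controls.

We can finalize the protocol as written, order the fragments, and prepare the wild type, Walker A mutant and empty vector side by side for each of the three batches.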